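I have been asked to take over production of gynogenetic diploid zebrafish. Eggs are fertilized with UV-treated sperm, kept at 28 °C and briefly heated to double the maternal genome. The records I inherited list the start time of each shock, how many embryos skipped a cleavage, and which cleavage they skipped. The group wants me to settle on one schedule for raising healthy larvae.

A skipped cleavage indicates doubling, but an embryo's later health depends on the stage it was in when heated. These records therefore cannot choose my schedule. The customary starts, near 13 and 22 minutes, catch converging pronuclei and early mitosis, and both stages tolerate heat poorly. I want the roughly two minutes between fusion and prophase, so my default is 42 °C for two minutes, starting at 18 minutes.

Our embryos could run slightly fast or slow. I will fix unheated ones every two minutes from 10 to 30 minutes and stain DNA, α-tubulin and γ-tubulin to see when fusion ends. Then I will shock siblings from several clutches at two-minute spacing around that point, with the customary starts alongside.

I should keep clean stalls at either the one-cell or two-cell stage, since both can develop normally. My records need new columns for total treated, normal at one day, and swim bladder inflated at five to seven days. Evidence for the swim bladder benefit is thin, so I will check healthy larvae per treated embryo before promising more fish.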